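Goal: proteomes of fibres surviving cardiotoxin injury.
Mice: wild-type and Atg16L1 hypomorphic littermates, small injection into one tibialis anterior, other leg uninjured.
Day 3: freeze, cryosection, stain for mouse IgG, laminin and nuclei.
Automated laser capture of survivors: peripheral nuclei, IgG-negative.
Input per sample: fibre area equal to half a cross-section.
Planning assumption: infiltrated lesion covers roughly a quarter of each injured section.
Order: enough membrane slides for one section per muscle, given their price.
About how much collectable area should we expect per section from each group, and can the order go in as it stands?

Subtracting a quarter for the lesion leaves 75% of a section against a requirement of 50%. Connective tissue, folds and cutting losses might bring that to 60–65%, which is still enough. But that subtraction treats every fibre outside the infiltrate as collectable, whereas the laser will only take fibres that exclude IgG.

IgG exclusion works as a survival marker because normal muscle keeps its membranes intact and reseals small tears quickly. Fibres that fill with IgG are mostly necrotic, and by day 3 those have attracted macrophages, so the positive area and the infiltrate roughly coincide. I am comfortable assuming that in the wild types.

I am less comfortable in the hypomorphs. ATG16L1 supports autophagy and the lysosomal trafficking involved in plasma membrane repair. Fibres receiving a sublethal dose of toxin could stay leaky long enough to take up IgG, while keeping their peripheral nuclei and attracting little infiltrate. The lesion could then look the expected size while the software rejects much of the surrounding muscle. Losing a third of that muscle would use up the whole margin even with perfect capture, and losing half would leave under 40% of a section.

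The small injection limits toxin spread, but does not guarantee that both genotypes tolerate its dilute fringe equally. Central nucleation worries me less, since regeneration at day 3 should lie mainly within the area already subtracted. The uninjured legs should have ample margin, though they cannot reveal leakiness that only appears after injury.

I would therefore expect most of each uninjured section, about 60–75% of an injured wild-type section, and possibly well under half of an injured hypomorph section. That last figure is a risk I cannot quantify from here, but frozen blocks will keep while it is measured.

Hold the order until one section from each injured muscle has been stained on ordinary glass and scored with the capture criteria. If all clear half a section after allowing for cutting losses, order as planned. Otherwise, buy enough for the extra sections each muscle needs to reach the same input.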